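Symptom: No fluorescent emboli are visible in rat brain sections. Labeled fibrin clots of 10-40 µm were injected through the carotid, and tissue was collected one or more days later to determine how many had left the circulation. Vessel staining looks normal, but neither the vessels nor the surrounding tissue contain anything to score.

The usual response is to blame the injection and repeat it, but rats can clear such clots within 24 hours even after perfect delivery. Collect earlier instead: immediately, then at 1, 3, 6 and 24 hours. Add a low, known dose of differently colored, non-degradable beads, and exclude brains containing few or none. If the immediate group shows clots, later brains holding only beads support clearance, by an unknown route. Evidence for this speed is limited, so let your own series set the endpoint. Use beads for extravasation over days.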